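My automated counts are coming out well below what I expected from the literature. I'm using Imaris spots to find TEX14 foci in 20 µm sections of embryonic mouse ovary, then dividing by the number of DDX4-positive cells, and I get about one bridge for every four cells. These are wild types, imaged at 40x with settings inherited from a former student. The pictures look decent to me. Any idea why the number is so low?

I'd suspect the inherited spot settings first, with sectioning lowering the ratio further. Bridges are only about 0.5 to 1.5 µm across, so Imaris can miss many in an image that looks fine.

The quickest test is to hand-count bridges and germ cells in three small volumes of about 50 cells each, stepping through the slices with the spots hidden. Then turn on the overlay and see which count disagrees.

- If Imaris misses bridges you can see, check the voxel size, measure a few foci, and set the spot diameter to match, probably near 1 µm with about twice that in z. Turn on background subtraction, remove inherited filters, and lower the quality threshold until false spots start appearing. Validate on fresh stacks.
- If the cell count is too high, Imaris may be splitting the cytoplasmic DDX4 signal into several objects. Count nuclei surrounded by DDX4 instead. Cut cells also matter: counting every fragment of 10 µm cells in a 20 µm section inflates the denominator by about half, so a true 0.38 reads as 0.25. Count only cells whose nuclear centers lie within the volume.
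- If bridges are hard to see even by eye, check the acquisition. A dry 40x lens or steps of 1 µm or more will lose small ones. Reimage one field with a 63x oil lens, roughly 0.1 µm pixels and 0.3 µm steps.
- If foci fade toward the middle of the section, improve penetration with 0.3 to 0.5% Triton and a longer primary incubation. If they are weak throughout, try shorter fixation or citrate retrieval.
- If your ovaries are younger than about E14.5, the TEX14 count may be right. TEX14 accumulates after bridges form and can miss roughly half at E12.5. To check, co-stain RACGAP1, count its rings joining two germ cells, and score TEX14 separately as maturity.

Should careful manual counts still give 0.25, check that the published figure matches your age, marker and method. Counts vary with stage and fall as cysts break down toward birth, and the fraction of cells with a bridge is a different measure, since each bridge serves two cells. A cleared whole-mount ovary at the published age would be the best tiebreaker.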